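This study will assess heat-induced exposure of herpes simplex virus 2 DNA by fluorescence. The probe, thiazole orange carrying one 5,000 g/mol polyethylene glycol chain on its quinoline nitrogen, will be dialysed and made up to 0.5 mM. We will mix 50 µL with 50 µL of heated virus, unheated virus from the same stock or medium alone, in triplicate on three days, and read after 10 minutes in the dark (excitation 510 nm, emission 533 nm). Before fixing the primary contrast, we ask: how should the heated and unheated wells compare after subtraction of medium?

The polymer is attached at the quinoline nitrogen, which matters because a 5,000 g/mol chain is more than ten times the mass of the dye and might seem likely to obstruct binding. Thiazole orange fluoresces when DNA restricts rotation between its two ring systems. To abolish that response, the chain would have to keep the rings from stacking between base pairs or substantially change the chromophore.

Neither is likely with this design. The quinoline nitrogen is a usual position for tethering thiazole orange, and a substituent there can extend out of the helix while the rings intercalate. The dye keeps its positive charge and conjugated system, so any spectral shift should be small and the 510 and 533 nm settings remain suitable. A single flexible chain may lower affinity somewhat, but the final probe concentration is 250 µM, well above the roughly micromolar dissociation constant of the parent dye. Any loss of brightness would also apply to both sets of virus wells, changing the size of their difference without reversing it.

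The chain's bulk is useful here, since it hinders passage through an intact envelope and capsid. Heating that disrupts these structures gives the probe access to previously enclosed DNA, and ten minutes should be ample for binding.

Heated wells should therefore be brighter than unheated wells after subtraction of medium. Unheated wells will probably remain above zero because of already damaged particles and free nucleic acid, a baseline that both aliquots inherit from the same stock.

The primary contrast will be heated minus unheated fluorescence. We will average the triplicates within each day and report the three paired differences, with their mean and confidence interval. A consistently positive difference will be read as heat-induced exposure of DNA, with its size depending on particle concentration and the extent of disruption.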